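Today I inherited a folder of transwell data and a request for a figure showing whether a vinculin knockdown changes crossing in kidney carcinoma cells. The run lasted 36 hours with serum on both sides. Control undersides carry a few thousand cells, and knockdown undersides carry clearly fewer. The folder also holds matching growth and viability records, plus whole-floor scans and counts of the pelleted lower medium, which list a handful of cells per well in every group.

My first question is whether the stained cells fairly represent those that went through. They may not when an assay runs for a day or more with serum on top, especially if the treatment affects adhesion. Cells can then let go of the underside and collect below, so a paler membrane could merely mean a weaker grip.

Such cells would be on the floor or in the lower medium, though, and both were practically empty in every group. A handful against thousands cannot move this comparison. The ordinary underside count is adequate.

I'll average the fields within each insert, then average replicate inserts within each experiment. Fields from one membrane are not independent replicates, so each point on the plot will represent an experiment. I'll show control and knockdown side by side, with the difference and its uncertainty.

Growth and viability match, so neither offers an obvious alternative explanation. The legend can say that fewer knockdown cells crossed in 36 hours, and I can make the figure from the data already here.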